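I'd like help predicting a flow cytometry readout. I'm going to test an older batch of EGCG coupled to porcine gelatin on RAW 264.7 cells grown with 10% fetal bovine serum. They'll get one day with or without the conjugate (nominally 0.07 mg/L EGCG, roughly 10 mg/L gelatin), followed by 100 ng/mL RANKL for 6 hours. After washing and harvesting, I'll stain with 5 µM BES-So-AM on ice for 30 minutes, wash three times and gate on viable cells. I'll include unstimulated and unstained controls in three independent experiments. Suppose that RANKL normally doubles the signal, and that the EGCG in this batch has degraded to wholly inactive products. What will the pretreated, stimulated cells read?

BES-So-AM enters cells, where esterases remove its acetoxymethyl group, and the retained probe becomes fluorescent on reacting with superoxide. Because you stain after washing and gate on viable cells, the signal reflects superoxide inside living cells. To lower it, the pretreatment would have to weaken the response to RANKL or leave an effective scavenger within them.

With the EGCG wholly inactive, the only remaining candidate is the gelatin. Could it do either by itself? You are adding roughly 10 mg/L to medium that already contains roughly 3,000–4,000 mg/L of serum protein, so it increases the total by only about 0.3%. Gelatin is also a poor superoxide scavenger, with essentially no cysteine or tryptophan and little tyrosine. What remains outside the cells is washed away before staining, and what they take up is mostly digested in lysosomes. Denatured collagen can bind integrins, but the cells are already surrounded by adhesive serum proteins such as vitronectin and fibronectin, so this small soluble addition is unlikely to shift RANKL signalling appreciably.

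The pretreated, stimulated cells should therefore read about twice the unstimulated control, the same as cells given RANKL alone within experimental scatter. If you subtract the unstained background and set the unstimulated median fluorescence to 1, expect about 2 for both RANKL groups, with their histograms largely overlapping.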